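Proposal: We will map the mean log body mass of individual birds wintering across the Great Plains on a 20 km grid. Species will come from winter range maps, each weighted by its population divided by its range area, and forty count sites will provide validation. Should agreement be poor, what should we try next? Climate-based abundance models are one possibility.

Review: Both versions let a broad estimate decide how much each item counts in a local average. Weighting removes bias only when the true weights vary with the thing averaged, but errors in the weights enter regardless.

In winter birds, local abundance is nearly unrelated to mass. Your weights have little to correct, and probably hand each cell to species that are not really common there. Climate models often disappoint too, so after two poor fits you might wrongly abandon the range maps.

Try equal weights next. They usually track abundance-weighted ground counts as well or better. Sum the log masses in each cell and divide by the number of species, including those without population estimates. Regress each map on the count-weighted means at held-out sites, using identical species sets. Report both R² and slope, since they can favour different maps for mass, and restore abundance weights only if this validation improves.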